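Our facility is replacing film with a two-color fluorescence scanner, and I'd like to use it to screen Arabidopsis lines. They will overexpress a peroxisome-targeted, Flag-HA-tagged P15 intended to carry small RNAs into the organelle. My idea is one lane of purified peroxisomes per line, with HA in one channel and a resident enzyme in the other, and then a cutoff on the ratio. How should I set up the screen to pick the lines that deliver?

Normalizing the fusion to a marker in the same lane is the usual approach, but a cutoff on that ratio could reject working lines. This fusion can deliver small RNA to Arabidopsis peroxisomes while being barely detectable in them, although it is abundant in total extract. Scanning a weak band more precisely doesn't tell you whether cargo arrived, and the band can be weak with anti-P15 too. Build the screen around the RNA.

1. Add a line expressing the same fusion without the targeting signal. Confirm expression in total extracts, for which your ordinary blot is fine.

2. Choose a small RNA known to bind P15 and verify that it is present in total RNA from both candidate and control. Otherwise, an empty control lane tells you nothing about targeting.

3. Give the plants 16–20 hours of darkness and harvest 20 g of rosettes per sample. Keep the tissue unfrozen and purify candidate and control peroxisomes in parallel.

4. Use the scanner to check that the preparations contain similar amounts of hydroxypyruvate reductase.

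5. Extract RNA from both fractions and probe for the cargo. Its appearance only with the signal demonstrates targeting-dependent delivery.

6. Give the fusion its own lanes, with more peroxisomal protein than you use for the marker. Choose the amount from a loading series, and accept that the band may still be slight.

If you later need a stronger band for imaging, compare tagged and untagged versions with the same signal, loading and anti-P15 antibody. The tag hasn't been established as the cause, but if the untagged band is stronger, try removing it first.

For selection, a clear band that depends on the signal is enough. Mark import as unproven when neither fusion nor cargo is detectable. Keep every faint-band line whose cargo arrives only with the signal.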